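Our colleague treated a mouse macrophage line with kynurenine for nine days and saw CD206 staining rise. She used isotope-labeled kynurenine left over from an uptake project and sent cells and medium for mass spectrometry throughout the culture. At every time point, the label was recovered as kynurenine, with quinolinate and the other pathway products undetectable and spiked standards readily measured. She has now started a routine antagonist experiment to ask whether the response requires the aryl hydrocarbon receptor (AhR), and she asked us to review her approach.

Cells given a metabolite for days can turn it into something else, so the molecule added need not be the molecule that acts. Many macrophages convert kynurenine to quinolinate, which can itself raise CD206. In such cultures, a receptor experiment should wait until one has blocked the conversion and checked whether added quinolinate restores the response.

Her measurements remove that concern. The label stayed in kynurenine in both cells and medium while the phenotype developed, and the standards show that products could have been detected. An enzyme inhibitor would have no measurable conversion to block. She is right to go straight to AhR, and should finish as follows.

1. Treat cells with vehicle or kynurenine, each with and without an AhR antagonist such as CH223191. Match the solvent and feeding schedule across all four groups.
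2. Run a known AhR agonist with and without the antagonist. Measure a target transcript, such as Cyp1b1 or Ahrr, within the first day to confirm that the receptor responds and the antagonist works.
3. On day nine, measure CD206 on live single cells with the same gate throughout. Record viability and check that target transcription is still inhibited.
4. Repeat in independently started cultures. For each repeat, calculate the kynurenine-minus-vehicle difference with and without antagonist, then compare those differences. This accounts for any shift in baseline caused by the drug.
5. Confirm the result with AhR knockdown and a nontargeting control, since antagonists can have other targets.

If both interventions remove the rise in healthy cells, she can report that the response requires AhR in this line. If the rise persists despite effective inhibition, she should consider other targets of kynurenine. Her approach is sound, and the work can continue.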